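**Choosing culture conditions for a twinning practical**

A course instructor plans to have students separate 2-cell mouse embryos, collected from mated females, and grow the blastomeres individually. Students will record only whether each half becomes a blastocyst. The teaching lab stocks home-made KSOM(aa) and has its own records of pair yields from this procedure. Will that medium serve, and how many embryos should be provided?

**Check the origin of the embryos.** Home-made KSOM(aa) gives erratic blastocyst formation when the separated blastomeres come from diploid parthenotes, at least with B6C3F1 eggs under atmospheric oxygen. That work calls for starting with a commercial single-step human IVF medium and comparing media on the split parthenotes. These embryos come from matings, and fertilized halves form blastocysts well in KSOM(aa). Whatever causes the parthenote failure, it gives no reason to change this practical.

**Check the endpoint.** Fertilized halves have fewer cells in KSOM(aa) than in the commercial media. That would matter for interpreting cell counts, but the students are scoring only blastocyst formation.

**Set up as usual.** Remove the zona, separate the blastomeres and culture them singly, keeping track of sisters. Grow some intact embryos as a check on incubation. Score two, one or no blastocysts for each pair. The existing records concern the same embryo type and procedure, so divide the desired number of complete pairs by that yield and add spares for beginners' handling losses.

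Use the stocked KSOM(aa), with no extra medium comparison.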